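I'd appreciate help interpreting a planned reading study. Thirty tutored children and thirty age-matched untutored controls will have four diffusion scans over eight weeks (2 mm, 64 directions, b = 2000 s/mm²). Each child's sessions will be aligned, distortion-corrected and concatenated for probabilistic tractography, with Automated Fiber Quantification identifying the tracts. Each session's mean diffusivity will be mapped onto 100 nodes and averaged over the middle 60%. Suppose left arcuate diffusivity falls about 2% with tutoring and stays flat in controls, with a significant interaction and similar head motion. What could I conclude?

For this result to be wrong despite matched motion and flat controls, something would have to change over time in the tutored children alone. Tract definition is one candidate, since sampling slightly different tissue at each visit could shift diffusivity by 2%. Concatenating sessions largely prevents this by giving each child one tract for all visits, and it does not average away change because diffusivity is still calculated separately. Alignment can smooth some sessions more than others, but that should affect both groups alike, and using the middle 60% limits contamination near the tract ends.

Scanning schedule is another candidate. If tutored children were all scanned in one season and controls in another, scanner drift could imitate an interaction. It would take a sustained shift of about 2% during just one group's visits, which is unlikely on a maintained scanner and ceases to be a concern if the groups are interleaved.

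The step your controls see least well is who gets tutored. Age matching does not equate reading ability or other circumstances. However, normal maturation lowers diffusivity by roughly 1% a year or less, so the tutored children would need to be developing more than ten times as fast for this to explain the result. Regression to the mean is also a weak explanation, since they were not selected on diffusivity. What remains possible is that another part of the programme, such as sustained attention or a changed routine, contributes.

You could reasonably conclude that tutoring was accompanied by a real fall of about 2% in left arcuate mean diffusivity, beyond maturation and repeat scanning, most plausibly reflecting experience-dependent change in the tissue. Random assignment would strengthen the causal claim, and an active control would tie it to reading instruction. The result would not identify myelination as the mechanism, show that the change is confined to the arcuate, or establish that it lasts or causes better reading.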